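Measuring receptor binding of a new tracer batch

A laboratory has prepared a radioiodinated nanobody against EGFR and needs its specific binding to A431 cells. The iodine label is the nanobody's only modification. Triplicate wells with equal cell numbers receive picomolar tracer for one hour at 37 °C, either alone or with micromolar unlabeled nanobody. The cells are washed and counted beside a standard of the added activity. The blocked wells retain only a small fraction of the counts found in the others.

Subtracting blocked from total binding assumes that the competitor leaves receptor-independent binding unchanged. That assumption becomes doubtful when a tracer carries a cell-penetrating peptide such as penetratin. These conjugates can adhere substantially to cells lacking the receptor, and excess nanobody may remove part of that signal. One must then measure the blocking drop on receptor-negative cells and deduct it.

The present tracer carries only iodine. There is no peptide to create that background, and the nearly complete competition is what a well-behaved nanobody should show. The ordinary calculation is appropriate.

First, subtract the counter background and express each well as a percentage of the added activity. Average the triplicates to obtain total binding, T, and blocked binding, B. Specific binding is T − B, and the specific fraction is (T − B)/T. Because the wells are independent, the standard error of the difference is the square root of the sum of the two squared standard errors. Report the result together with the cell number, both concentrations, and the incubation time and temperature.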